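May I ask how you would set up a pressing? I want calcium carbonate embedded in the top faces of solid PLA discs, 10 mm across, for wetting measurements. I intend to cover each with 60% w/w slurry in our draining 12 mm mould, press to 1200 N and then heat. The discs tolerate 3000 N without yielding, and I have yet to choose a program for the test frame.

Deforming the specimen is the first thing people ask about, and your load is less than half of what the discs tolerate.

Pushing on a thick slurry while its water runs away does raise a question of timing. If the slurry must travel into narrow spaces, it may stiffen before getting there, which is probably why porous PLA takes up so little when pressed slowly. But your discs are solid, and the slurry touches the whole target face from the outset. There is no interior to reach, and losing water simply packs the powder where you want it.

An ordinary compression program will do. Use displacement control at a usual testing rate, such as 2 mm/min, stop at 1200 N, and leave the packed layer on the disc for heating.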